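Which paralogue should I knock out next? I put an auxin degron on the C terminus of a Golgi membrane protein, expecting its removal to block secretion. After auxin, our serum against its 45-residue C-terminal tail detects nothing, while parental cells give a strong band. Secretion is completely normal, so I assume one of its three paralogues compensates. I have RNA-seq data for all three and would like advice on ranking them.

Before ranking them, find out whether your protein ever went away. Attaching a degron can make a tail serum blind to its target, possibly because the dominant antibodies need a free C terminus. Keeping the whole tail and denaturing the sample do not guarantee binding. An invisible fusion with an ineffective degron would explain both your blank lane and your normal secretion.

Blot parental and tagged cells, each with and without auxin, using your serum on one membrane and an antibody to a distant region on another. Untreated tagged cells must show a band shifted upwards by the degron's mass. This failure is too sparsely documented to predict, so let that lane decide which antibody is usable. If neither finds the band, you have yet to confirm expression.

With a working antibody, compute 1 − (auxin signal / untreated signal) from loading-corrected bands in the linear range. Check for smaller fragments too, as a cleaved domain could escape degradation. If the protein persists, fix the depletion. If it really falls, compensation becomes worth testing, starting with the closest expressed paralogue.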